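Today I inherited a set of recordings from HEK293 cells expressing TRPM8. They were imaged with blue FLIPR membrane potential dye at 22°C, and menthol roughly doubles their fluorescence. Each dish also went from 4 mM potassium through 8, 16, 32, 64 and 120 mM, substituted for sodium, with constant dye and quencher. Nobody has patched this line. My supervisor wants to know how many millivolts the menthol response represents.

I need voltages for those steps. Goldman-Hodgkin-Katz would mean guessing permeabilities, and generous sodium or chloride guesses would shrink both the voltage range and my answer. Nernst can land within roughly 10% of clamp values, but only if potassium dominates. I can't take that for granted in HEK cells, especially with an added cation channel.

So I'll drop the 8 mM point, keeping steps above 10 mM, and take background-subtracted plateaus at about 30 seconds. Dish by dish, I'll regress ln(F/F0) on ln(K/4), with F0 as baseline, leave the intercept free and look for curvature.

The slope is my real test, since it should be minus the dye's apparent charge of about −0.7. If it's 0.6–0.7, I'll use ΔV = (25.4 mV/slope) × ln(F/F0), making a doubling 25–30 mV. If it reaches 1, I'm probably underestimating. If it's far below 0.6, the cells may be depolarising less than predicted, and I could be overstating menthol's effect twofold or worse. Then I need electrical verification before quoting anything. The benchmark itself is thinly tested, so clamping while imaging would settle both questions.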